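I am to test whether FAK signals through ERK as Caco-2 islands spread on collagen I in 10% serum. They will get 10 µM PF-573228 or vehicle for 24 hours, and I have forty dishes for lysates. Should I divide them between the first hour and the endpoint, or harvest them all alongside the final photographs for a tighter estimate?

A single harvest would let one moment speak for a whole day in a system that adjusts to interference. Such systems can absorb a push, or swing past their starting level, and the final state doesn't reveal the route.

If I found high phospho-ERK at the endpoint, I would be tempted to say that the drug had suppressed it and then worn off. That story could be entirely wrong. In Caco-2, this inhibitor can raise phospho-ERK within an hour and leave it nearly doubled at 24 hours, while FAK phosphorylation and migration fall. Lost feedback is only a possible explanation, and other labs see decreases or no change in other cells, so I need to check ours.

I'll divide the dishes, with ten treated and ten vehicle at each time, and adjust later for the scatter I find. I'll measure phospho/total for both kinases, test two-sided, and judge inhibition by FAK-pY397.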